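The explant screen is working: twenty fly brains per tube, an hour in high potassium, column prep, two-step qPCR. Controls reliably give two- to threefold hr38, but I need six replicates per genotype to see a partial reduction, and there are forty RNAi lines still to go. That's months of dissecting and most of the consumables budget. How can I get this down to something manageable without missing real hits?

First, try extending the potassium incubation to 90 minutes. The response to KCl builds slowly in dissected brains, so an hour catches it early. That narrow window is probably why you need six replicates, since halving the induced part of a threefold response shifts Ct by only 0.6 cycles. The size of the gain and the peak time are uncertain, so spend a day comparing 60, 90 and 120 minutes with time-matched saline controls. Keep hr38 as your marker, since sr responds less, though CG14186 is worth assaying in the same cDNA.

In that pilot, also test five and ten brains per tube against twenty. Five should give enough RNA with a low-elution column or TRIzol and glycogen, provided the scatter holds up.

Then screen in two stages, with two stimulated replicates per line, saving the full six for candidates. Drop the unstimulated tubes from the first pass and compare each line with three or four stimulated driver controls from the same day. Keep an unstimulated control per batch to confirm induction. Forty lines would then take 400 brains plus controls, compared with 4,800 for six stimulated replicates now. Duplicate 10 µl qPCRs will cut costs further.

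Check your ΔCt standard deviation. At around 0.3 cycles, duplicates should catch most lines that halve the response if you retest the lowest quarter to third of lines. Nearer 0.5, use three or four replicates unless the window has widened substantially.

Confirm candidates with fresh crosses, unstimulated controls and an independent RNAi line.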